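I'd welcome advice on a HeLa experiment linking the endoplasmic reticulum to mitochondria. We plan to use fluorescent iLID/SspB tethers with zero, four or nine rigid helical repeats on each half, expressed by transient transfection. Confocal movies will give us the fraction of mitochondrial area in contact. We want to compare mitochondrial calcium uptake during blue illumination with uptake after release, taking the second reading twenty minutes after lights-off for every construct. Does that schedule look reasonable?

Measure release before fixing that time. At contacts between the endoplasmic reticulum and plasma membrane in U2OS cells, longer rigid spacers speed formation, enlarge the contacts and slow their disappearance, so more area is still there when recordings finish. Whether mitochondrial contacts in HeLa follow suit is unsettled. If they do, your "released" reading would include different amounts of tethering for each construct, despite their common switch.

1. Save a membrane fluorescence value for every cell before illumination. Transient expression varies widely, and in HEK293T cells higher expression alone enlarges contacts with the plasma membrane.
2. Give the zero- and nine-repeat constructs exactly the same light pulse. Watch them recover using wavelengths that leave iLID inactive, continuing for five or more half-times of the slower construct.
3. Extract the contact area fraction, A, from each frame. Top-hat filtering, Otsu thresholding and morphological refinement work for plasma membrane contacts. Try that on your mitochondrial tether channel and inspect the masks against the raw images.
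4. Fit A(t) = P + (A_peak − P)exp(−kt), where t is time since lights-off and the plateau P is free. Report the half-time, ln2/k, and the residual fraction, (P − A₀)/(A_peak − A₀), where A₀ is the prestimulation value. Raw plateaus can mislead, since a construct that peaks higher can finish higher for that reason alone.
5. Compare both numbers between constructs using every cell, and again using only cells with similar initial fluorescence.

Let that last step set the schedule. If the constructs agree both ways, use one delay based on the measured curves and pick the spacer by which proteins need access. If they agree only after matching, hold expression within a fixed range. If they disagree at matched expression, calibrate a delay for each, including the four-repeat version, and verify baseline before the second calcium reading. Then build the study around the best-recovering tether that admits the proteins you need.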